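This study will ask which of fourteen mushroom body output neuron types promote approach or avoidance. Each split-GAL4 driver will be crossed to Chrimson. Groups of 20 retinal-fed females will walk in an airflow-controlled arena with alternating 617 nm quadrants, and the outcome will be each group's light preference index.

The reference will be empty split-GAL4 carrying the same Chrimson, interleaved with the drivers in that arena. This control is attracted to red light and empty conventional GAL4 is not, so using either the latter or zero could hide aversion and make neutral cells appear attractive.

We will estimate mean driver index minus mean control index, correcting for fourteen comparisons. Because a deficit could also reflect a stock difference, hits and controls will be repeated with and without retinal. Any driver reliably below the control will advance as an avoidance candidate, even with a raw score of zero.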